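White cell and platelet counts feed the dengue model I was reading about. Some methods use its scores to estimate prevalence at a new clinic, assuming that cases and non-cases each resemble those at the old one. They can overshoot, probably because unrelated local differences have nowhere to go except into prevalence. An assumption held rigid can surface as a finding.

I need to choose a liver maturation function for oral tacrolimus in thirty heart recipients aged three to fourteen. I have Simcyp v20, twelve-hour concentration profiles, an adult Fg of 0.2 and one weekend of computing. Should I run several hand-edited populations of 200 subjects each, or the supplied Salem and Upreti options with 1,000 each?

The larger runs would give precise answers conditional on settings I never examined. If those settings are wrong, the comparison will simply hand their error to whichever quantity I am judging. My equivalent of the unchanging patients is the default intestine, and my prevalence is liver maturation. Too little gut enzyme would raise predicted AUC, and I might reject the right liver function. The dengue remedy is to measure prevalence directly, but lacking intravenous data, I can only vary the assumption.

So I will edit the populations. Version 20 ties Salem to maturing intestinal CYP3A4 and leaves Upreti's intestine at adult abundance. Default Upreti can overshoot AUC twofold, and copying its parameters into the gut may largely correct that. Support is narrow and other labs disagree, so I must check it here. I will run both livers against maturing, flat and Upreti guts, hold CYP3A5 ontogeny constant, and export abundances to confirm each change. If the liver ranking flips between gut curves, I will report it as unresolved.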